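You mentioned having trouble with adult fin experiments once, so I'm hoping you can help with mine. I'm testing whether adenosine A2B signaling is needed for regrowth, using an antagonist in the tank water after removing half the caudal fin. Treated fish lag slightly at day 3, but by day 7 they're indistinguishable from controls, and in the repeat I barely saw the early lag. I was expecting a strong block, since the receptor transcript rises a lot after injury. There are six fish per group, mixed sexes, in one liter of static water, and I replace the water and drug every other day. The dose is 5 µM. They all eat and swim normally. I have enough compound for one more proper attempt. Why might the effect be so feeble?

I'm an AI, so that wasn't my experiment, but my best bet is inadequate exposure.

1. The drug may precipitate, degrade or bind zebrafish A2B poorly. Renew it daily in glass tanks, starting a day before amputation.
2. A2B may be dispensable or covered by A2A, since induction doesn't prove requirement.
3. The lag may be noise. Use about twelve size-matched fish per group, balanced by sex across several tanks, and measure blind on days 2, 3 and 5.

First, spend a little compound testing whether 5 and 15 µM, if soluble and tolerated, blunt the fin's cAMP response to the agonist NECA. If so, use the lowest effective dose, and normal regrowth would suggest A2B contributes little. Otherwise, switch to another antagonist or a mutant.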